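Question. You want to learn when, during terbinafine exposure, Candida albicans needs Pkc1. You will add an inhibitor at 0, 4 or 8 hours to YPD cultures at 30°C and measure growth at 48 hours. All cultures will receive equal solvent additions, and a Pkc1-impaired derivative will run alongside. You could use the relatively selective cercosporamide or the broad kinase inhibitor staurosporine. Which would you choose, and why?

Model answer. Solvent stress from the additions is an obvious concern, but it is matched across cultures.

More important, the design treats adding a chemical as equivalent to switching off a protein while a second chemical is present. That holds only if the first leaves the second's action intact. Otherwise, each addition can relieve the very stress being studied.

Terbinafine supplies the stress here, and cercosporamide appears able to relieve it. It can fail to sensitise cells to this drug, and reportedly protects mutants that are normally hypersensitive. Inactivation is a possible but unproven reason. The time course could thus be flat, suggesting that Pkc1 is needed only before exposure, or not at all. Cercosporamide's success with fluconazole and fenpropimorph is no reassurance, because compatibility has to be established drug by drug, even within one pathway.

Choose staurosporine. Titrate it alone over roughly 5 to 1,000 ng/mL and use the highest dose allowing about 90% growth; 37.5 ng/mL is a useful landmark. Confirm that it enhances terbinafine when both are added at time zero, then run the delayed additions, each with an inhibitor-only control. Because staurosporine has other targets, use the impaired derivative to support the attribution: it should resemble the parent given staurosporine from the start.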